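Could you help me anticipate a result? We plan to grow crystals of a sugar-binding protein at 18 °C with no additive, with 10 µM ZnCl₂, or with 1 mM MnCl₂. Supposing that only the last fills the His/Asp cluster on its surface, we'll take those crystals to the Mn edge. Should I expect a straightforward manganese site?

Your comparison tests what makes a site fill, which can differ from what ends up inside. A weakly held additive probably has to share with any tighter-binding trace in the drop, and looking only for the additive leaves that sharing unseen.

Here the likely partner is background zinc, which generally outbinds manganese at such residues. Your zinc-only drop seems to exclude it, but dilute zinc can leave a site empty by itself and still occupy it when MnCl₂ is present. Why is uncertain. Expect a Mn jump, then, but one that could lead you to overstate manganese, since a site that is half zinc still gives about a threefold rise.

Neither the salt requirement nor that jump rules out a mixture, even one with zinc in the majority. Take emission spectra near 12 keV with and without MnCl₂. Measure one occupied crystal at 6.50, 6.60, 9.60 and 9.70 keV, and around the edge of any other metal detected. Compare sulfur-normalized peaks, and report a mixture if more than one edge responds. Also set up a fourth condition, 10 µM ZnCl₂ together with 1 mM MnCl₂, in which zinc's relative signal should rise if it competes.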